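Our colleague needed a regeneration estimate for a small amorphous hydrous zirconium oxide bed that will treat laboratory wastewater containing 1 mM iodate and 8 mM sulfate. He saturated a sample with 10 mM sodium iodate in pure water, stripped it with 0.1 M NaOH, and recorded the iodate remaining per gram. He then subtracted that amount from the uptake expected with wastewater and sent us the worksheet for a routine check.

This subtraction could predict almost no recovery from a bed that actually strips cleanly. The residue is neither a set amount per gram nor a set percentage. It forms after concentrated, competitor-free loading and largely disappears with more dilute feed containing sulfate, perhaps because sulfate also takes the irreversible sites. He should load fresh oxide with the wastewater until outlet iodate settles at the inlet level, rinse, strip with 0.1 M NaOH, and divide release by uptake. He can expect modest capacity and nearly full recovery, although the first cycle may fall short.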